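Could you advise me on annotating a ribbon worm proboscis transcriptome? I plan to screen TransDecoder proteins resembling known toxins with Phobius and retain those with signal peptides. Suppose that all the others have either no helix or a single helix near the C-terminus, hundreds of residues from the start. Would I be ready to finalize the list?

The usual approach is to run Phobius once and keep the signal peptide positives, which can silently lose candidates given an N-terminal helix instead. Those deserve a second run after trimming to the methionine closest to that helix.

In the case you describe, however, the only helices among the rejected proteins sit at the far end of the sequence. None occupies the region where a signal peptide would be expected, so there is nothing to trim back to. Keep the positives from your single run and finalize the list.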